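A fluorescent reporter is meant to separate activated fibroblasts from resting ones in injured mouse hearts. Early on, I read, it misses most activated cells, probably because it trails the protein it reports. The two fractions then look too alike, although a later harvest helps.

My other reading concerned plasmid mixtures. A cell expressing one of three plasmids often fails to express the full set, for no known reason, so output per complete cell is understated. In each case, fluorescence defines a group that is really a mixture.

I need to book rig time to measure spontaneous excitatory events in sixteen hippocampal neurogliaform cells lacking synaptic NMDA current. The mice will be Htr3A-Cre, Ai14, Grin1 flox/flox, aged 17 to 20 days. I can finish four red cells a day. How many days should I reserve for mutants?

Four days assumes that every marked cell is affected. Where coverage is partial, missed cells pull the average towards normal. My red cells resemble the one-plasmid positives, so I'd underestimate the change in event rate.

I can't count on waiting to help as it does in hearts. This driver inexplicably leaves about half of red cells with NMDA/AMPA ratios above 1 and only a quarter null, at both days 6–11 and 16–21. The near-complete loss with Nkx2.1-Cre doesn't transfer. I'll book sixteen days for 64 cells, revise that after a pilot, and classify each by its ratio against matched controls. Escapers will be my within-slice comparison.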